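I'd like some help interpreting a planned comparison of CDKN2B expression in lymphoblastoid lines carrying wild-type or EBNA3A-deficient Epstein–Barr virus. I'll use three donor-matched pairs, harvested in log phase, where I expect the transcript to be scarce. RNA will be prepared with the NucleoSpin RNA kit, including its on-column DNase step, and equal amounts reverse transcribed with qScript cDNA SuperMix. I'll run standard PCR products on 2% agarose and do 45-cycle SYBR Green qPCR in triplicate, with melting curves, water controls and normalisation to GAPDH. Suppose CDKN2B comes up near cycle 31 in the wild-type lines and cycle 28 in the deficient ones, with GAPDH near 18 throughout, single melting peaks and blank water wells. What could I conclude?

At cycle 31 you are detecting few enough copies that residual genomic DNA deserves a thought, since water blanks cannot reveal it and, unless your primers span an intron, neither can melting curves. However, the on-column DNase should remove most of it, and both sets of lines are prepared identically. Any similar remainder would add proportionally more to the weaker wild-type signal, shrinking the difference. To create your result, carryover would have to dominate the signal and be roughly eight times greater specifically in the deficient lines, which is implausible across three matched pairs.

With GAPDH steady at 18, ΔCt falls from 13 to 10, giving a ΔΔCt of −3. You could conclude that CDKN2B mRNA is about eightfold higher in the EBNA3A-deficient lines, assuming near-perfect amplification efficiency and agreement among the pairs. Use the three donors as your replicates for statistics, and expect the gel to confirm product size. The result supports EBNA3A acting, directly or indirectly, to repress CDKN2B in these cells.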